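Dear colleague,

A signal collected from a whole sample overstates any one of its sources. Fluorescent voltage sensors are meant to report from a cell's surface, but at one wavelength internal compartments glow too, probably because they are acidic. Whole-cell readings therefore give the wrong voltage. Sensor-free cells cannot correct this, so microscopists select only the surface pixels.

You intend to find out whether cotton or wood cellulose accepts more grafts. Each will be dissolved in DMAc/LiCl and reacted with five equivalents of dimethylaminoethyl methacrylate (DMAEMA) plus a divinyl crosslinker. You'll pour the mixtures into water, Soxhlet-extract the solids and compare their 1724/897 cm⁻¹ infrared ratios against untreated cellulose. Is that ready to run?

You too are collecting signal from a substance wherever it sits, although only one location interests you. Grafts correspond to the surface sensor, and free particles of crosslinked PDMAEMA to the glowing compartments. Trapped during precipitation, these survive extraction, and untreated cellulose contains none to subtract. They can supply most of your apparent grafting, and might pick the wrong winner.

Since you have no pixels to select, separate physically, before any water goes in. At roughly 30 µm, this microgel is coarse enough to spin out. Bring 10 mL of mixture to 50 mL with DMAc/LiCl, centrifuge for ten minutes at 1,450 × g, and pass the supernatant through a 10–16 µm sintered funnel. Precipitate, wash and dry that fraction for your comparison.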